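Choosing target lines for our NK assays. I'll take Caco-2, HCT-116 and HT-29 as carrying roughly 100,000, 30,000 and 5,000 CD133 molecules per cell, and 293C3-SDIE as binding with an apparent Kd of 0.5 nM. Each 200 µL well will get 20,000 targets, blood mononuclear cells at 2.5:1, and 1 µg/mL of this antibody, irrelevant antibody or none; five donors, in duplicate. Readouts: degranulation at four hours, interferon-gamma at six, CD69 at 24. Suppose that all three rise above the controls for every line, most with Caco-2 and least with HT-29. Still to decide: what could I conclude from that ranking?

Before interpreting the order, I would check whether one antibody concentration coats all three lines equally. Your 1 µg/mL is about 6.7 nM, or roughly 8 × 10¹¹ molecules per well. Even Caco-2 supplies only 2 × 10⁹ sites, a 400-fold antibody excess, so depletion is negligible and internalization over 24 hours could hardly exhaust it. With a Kd of 0.5 nM, occupancy is about 93% on every line, giving roughly 93,000, 28,000 and 4,700 occupied sites per cell. Binding should approach equilibrium within tens of minutes, well before your first readout. The twentyfold density range is therefore preserved.

The responding cells can saturate, however. Your 50,000 mononuclear cells contain roughly 2,500 to 7,500 NK cells, facing 20,000 targets, and only some will respond. That could compress differences, so I would not expect proportionality, but it would not reverse the order.

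The lines also differ in HLA class I, activating ligands and adhesion molecules. Your controls account for baseline stimulation, though not for how these features amplify CD16 signalling. They could plausibly shift the gaps between lines, so three lines cannot isolate density as the cause.

You could conclude that 293C3-SDIE triggers target-dependent NK activation against all three lines, including the low expresser, and that its strength tracks CD133 density at near-saturating occupancy. Use Caco-2 as the strong positive, HCT-116 as the intermediate and HT-29 as the sensitivity test. Showing that density itself sets the response would require varying CD133 within one line, and claiming killing would require a lysis assay.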